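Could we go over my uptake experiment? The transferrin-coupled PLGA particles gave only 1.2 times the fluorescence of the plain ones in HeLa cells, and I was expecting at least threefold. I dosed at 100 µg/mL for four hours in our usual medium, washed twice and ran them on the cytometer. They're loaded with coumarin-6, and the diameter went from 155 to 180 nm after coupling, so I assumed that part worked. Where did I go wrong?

My best bet is the coumarin-6. It readily leaves PLGA and enters cell membranes, so both samples can look equally bright whatever the particles do. To check, incubate particles in medium for four hours at 37 °C, pellet them and put the supernatant on cells. Substantial fluorescence points to leakage, as does strong staining by particles at 4 °C. The fix is PLGA with a covalently attached dye.

Next, your dose and timing may saturate the receptor while nonspecific uptake keeps climbing. Try 5, 15 and 50 µg/mL for 30 to 60 minutes. If your medium contains serum, adsorbed proteins may also mask the transferrin, so compare it with serum-free medium containing 0.1% BSA, after 30 minutes of starvation. Finish with a brief cold acid wash to reduce surface binding.

The size increase doesn't prove coupling, since slight aggregation would do the same. Check the PDI and run a micro-BCA on washed particles against plain ones. Also make sure you used holo-transferrin, as the iron-free form binds poorly at neutral pH.

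In the repeat, add 1 mg/mL free holo-transferrin to some wells, with fluorescent transferrin as a positive control. Uptake that you can compete away is better evidence of targeting than any fold increase. If the control works but your particles show no competition, recouple through a PEG spacer.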